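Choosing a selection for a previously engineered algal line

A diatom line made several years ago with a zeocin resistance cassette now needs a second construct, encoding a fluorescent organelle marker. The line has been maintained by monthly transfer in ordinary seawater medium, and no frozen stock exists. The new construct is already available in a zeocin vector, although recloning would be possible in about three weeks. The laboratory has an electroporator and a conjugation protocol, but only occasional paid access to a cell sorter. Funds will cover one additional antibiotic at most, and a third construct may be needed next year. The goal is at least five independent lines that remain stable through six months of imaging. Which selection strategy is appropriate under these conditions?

Reclone into a nourseothricin resistance vector. The line probably remains zeocin resistant, and even a silenced cassette could reactivate. Three weeks of cloning is a better investment than repeated sorting.

Assuming Phaeodactylum, test 50 to 300 µg/ml nourseothricin on half-strength seawater plates and use the lowest dose that kills the parent. Blasticidin S, with its matching marker, is a good alternative if cheaper.

Electroporate linearized DNA, because integrated constructs generally persist without selection, whereas conjugated episomes are readily lost. Conjugation with continuous selection is the fallback. Screen 30 to 50 colonies by microscopy, keep eight to ten correctly localized independent lines, and check fluorescence monthly. Cryopreserve these and the parent promptly.

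For next year's construct, consider one fluorescence sort or, if its design is settled, including it in this vector.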